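Dear colleague,

Fly cells are used to manufacture Hedgehog, a signalling protein whose maturation consumes cholesterol. They cannot make cholesterol, and at high output even complete medium can supply too little. Secretion then reads low, and the protein's membrane anchor gets the blame.

Similarly, nematode larvae that mature on heat-killed bacteria can arrest when the ration is modestly diluted, probably because heating destroys nutrients and leaves little to spare. In both cases, normal appearance says little about the food supply. Now to your plan.

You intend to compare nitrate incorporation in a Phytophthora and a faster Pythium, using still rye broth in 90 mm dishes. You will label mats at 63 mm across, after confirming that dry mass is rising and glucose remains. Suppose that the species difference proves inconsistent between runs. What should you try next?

You too are judging nourishment by appearances, which can stay reassuring while one ingredient runs short. Your counterpart to cholesterol is free amino acids. Half can be gone at 20% coverage, and you would label at 49%. Depletion can raise nitrate use sharply in Phytophthora while barely changing Pythium, so small timing differences could move your result.

Since your supply dwindles with time, try labelling earlier, and stage each culture by the amino acids left in its broth. Mass keeps rising without them, and glucose cannot vouch for them. Pilot each species around 40 mm, choose a size that leaves at least half the concentration in uninoculated broth, and then assay every experimental dish.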